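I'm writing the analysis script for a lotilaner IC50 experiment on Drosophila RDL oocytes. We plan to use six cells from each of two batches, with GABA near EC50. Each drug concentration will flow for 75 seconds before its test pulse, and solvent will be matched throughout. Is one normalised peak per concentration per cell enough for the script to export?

Reducing a drug response to one delayed number can lose information, because a short-lived effect may be over before you measure. It becomes an error when that number stands in for the drug's initial action. With lotilaner, unexposed receptors meeting 100 nM drug and low GABA simultaneously give a first peak around 130% of control, and only later peaks drop to around 70%.

Your receptors, though, will have spent 75 seconds in drug before the test pulse arrives. The overshoot isn't expected after preincubation, and preincubation followed by GABA near EC50 is the appropriate way to measure potency.

So yes, export one peak per concentration, divide by that cell's control peak, and fit the inhibition curve as usual, with cells as replicates. Expect an IC50 in the low tens of nanomolar.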